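When functions share parts, a change aimed at one can break another.

A bacterial small RNA may use the same bases to grip two sites on a messenger. Mutating them releases both, so a matching change at just one site can fail to restore regulation, hiding real pairing.

Likewise, acidic substitutions that disable a protein's export signal can prevent sugar attachment nearby in cell-free translation. The attachment site is intact, but the enzyme possibly recognises it poorly, leaving the mutant with two defects.

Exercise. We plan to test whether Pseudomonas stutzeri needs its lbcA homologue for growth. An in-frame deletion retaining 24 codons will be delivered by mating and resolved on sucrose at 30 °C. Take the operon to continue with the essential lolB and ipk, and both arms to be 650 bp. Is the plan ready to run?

Solution. A single edit is being trusted to act selectively, so any collateral damage will be attributed to its target. Like the RNA's bases, this DNA may work twice, encoding a protein and supporting downstream transcription. Like the sugar site, lolB and ipk could be intact yet underused, making lbcA falsely appear essential.

Add another construct first. In P. aeruginosa, preserving the frame yields no lbcA mutant, but inserting aacC1 in its place does, only in the operon's direction. Promoter-driven rescue is probable but untested, and success in P. stutzeri needs checking. Use a co-oriented aacC1 with its promoter and no terminator, sparing lolB's ribosome-binding site and start codon. Counterselect with gentamicin present, verify vector and target loss, and retain the cassette.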